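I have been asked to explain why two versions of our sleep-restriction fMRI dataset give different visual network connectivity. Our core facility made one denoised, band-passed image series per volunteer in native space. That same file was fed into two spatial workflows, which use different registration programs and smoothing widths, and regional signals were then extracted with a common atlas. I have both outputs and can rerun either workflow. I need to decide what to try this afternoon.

Both branches start from the very same file, after all temporal processing. I would compare variants and spectra if separate pipelines had each claimed to filter the data, since one might have skipped the step. Here, whatever filtering was done is shared, so there is no mismatch to chase. I'll go straight to the documented differences, first swapping smoothing widths with registration fixed, then swapping registration with smoothing fixed. For each swap, I'll measure how much each volunteer's visual network gap changes in z = arctanh(r).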